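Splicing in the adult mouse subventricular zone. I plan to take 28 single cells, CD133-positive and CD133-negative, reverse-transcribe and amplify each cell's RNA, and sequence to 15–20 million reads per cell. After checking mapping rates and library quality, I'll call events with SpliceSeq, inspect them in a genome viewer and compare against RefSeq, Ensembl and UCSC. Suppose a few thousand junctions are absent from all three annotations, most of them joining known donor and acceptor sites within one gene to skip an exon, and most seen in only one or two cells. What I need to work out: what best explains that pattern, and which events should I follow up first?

The obvious reading is that these are real but mostly rare exon-skipping products, made by the spliceosome and missed by the annotations. Sporadic detection fits occasional splicing errors and the capture of only a fraction of each cell's transcripts. It does not establish cell-specific regulation.

Amplification could undo this if it had manufactured the junctions. However, template switching and PCR chimeras tend to join sequences at short repeats or arbitrary positions, often between genes. They have no general reason to join an exact known donor to an exact known acceptor thousands of times. Amplification can inflate a single molecule into many reads, so I will rank events by the number of cells supporting them.

I will follow up first the junctions that recur in several cells, have good overhangs on both exons and form a substantial share of their gene's transcripts, favouring those that preserve the reading frame or track CD133 status. RT-PCR and sequencing from fresh tissue can confirm that shortlist. The reading holds: this is mostly real, low-frequency exon skipping.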